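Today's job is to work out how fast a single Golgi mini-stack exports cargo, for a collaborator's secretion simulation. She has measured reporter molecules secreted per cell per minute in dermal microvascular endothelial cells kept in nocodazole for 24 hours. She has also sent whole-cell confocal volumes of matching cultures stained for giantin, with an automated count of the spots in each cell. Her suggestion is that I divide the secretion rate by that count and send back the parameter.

The denominator is what needs thought. Her software counts spots, but in endothelial cells treated this way, something like half the spots seem to be two stacks stably joined. If so, her count is a third below the stack number, and my export rate would be about 1.5 times too fast. The whole simulation would inherit that error.

So I'll return to the volumes, deconvolve them, and measure the long axis L of every giantin object, leaving touching partners as one. Watershed splitting could miss pairs anyway. Taking one stack as about 0.6 μm, I'll score each object as n = max(1, round(L/0.6 μm)) and inspect anything above two. The parameter is then secretion per cell divided by the mean Σ n per cell. Her whole-cell rate itself needs no adjustment.

I won't simply divide by 1.5, since reports of pairing are inconsistent and her cultures may differ. I'll check for doubled signal in the long objects and ask for electron micrographs to verify pairing and stack length. She'll get the rate, our dimer fraction, and the range across plausible unit lengths and thresholds.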